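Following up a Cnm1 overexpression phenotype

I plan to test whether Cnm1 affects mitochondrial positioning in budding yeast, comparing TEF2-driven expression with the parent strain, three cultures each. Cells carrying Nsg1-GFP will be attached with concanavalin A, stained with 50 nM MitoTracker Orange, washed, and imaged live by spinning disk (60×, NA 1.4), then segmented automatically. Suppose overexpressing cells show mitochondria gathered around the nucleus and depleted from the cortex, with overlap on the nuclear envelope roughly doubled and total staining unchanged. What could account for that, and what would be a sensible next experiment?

Unchanged total staining argues against extra mitochondrial mass, and cortical depletion alongside perinuclear gathering indicates redistribution. Light microscopy, resolving roughly 250 nm laterally, cannot distinguish membrane contact from close proximity. However, the question here is positioning, and a shift from cortex to nucleus spans a micrometre or so, which is easily resolved.

The result would therefore show that excess Cnm1 repositions mitochondria towards the nucleus. The simplest explanation is that it tethers them to the nuclear envelope, although weakened cortical anchoring could contribute. A sensible next experiment is electron microscopy of both strains, measuring how much envelope lies within about 30 nm of a mitochondrion. Tethering predicts more extensive contacts with overexpression.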